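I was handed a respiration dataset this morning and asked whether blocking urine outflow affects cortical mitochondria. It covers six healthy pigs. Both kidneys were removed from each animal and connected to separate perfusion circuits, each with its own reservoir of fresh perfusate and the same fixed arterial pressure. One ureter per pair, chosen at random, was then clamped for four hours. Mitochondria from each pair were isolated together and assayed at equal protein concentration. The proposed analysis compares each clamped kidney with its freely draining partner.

Is the partner a fair control? I would doubt it in an animal that had lived for two weeks with one ureter tied. There, the open kidney takes on extra filtration and shares blood with the injured one, and its mitochondria can deteriorate as well. Subtracting one side from the other then removes the shared damage, so estimating the effect takes sham-operated animals.

These kidneys, though, were already on separate circuits when the clamp went on. Nothing released by the clamped organ could reach its partner, and the partner's pressure and perfusate were set independently. It went through the same removal and perfusion without any exposure to the obstruction, which makes it the control I need.

I will go ahead with the paired analysis. For each pig and substrate, I will calculate clamped minus draining respiration, then report the mean difference with its 95% confidence interval, mean ± 2.571 × SD/√6, using the standard deviation of the six differences. My conclusion will apply to four hours of obstruction in perfused kidneys.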